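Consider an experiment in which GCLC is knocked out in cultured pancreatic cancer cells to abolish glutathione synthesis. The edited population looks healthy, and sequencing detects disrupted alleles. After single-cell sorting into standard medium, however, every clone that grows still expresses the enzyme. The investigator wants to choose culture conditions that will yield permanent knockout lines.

**Why does the usual choice, ferroptosis protection, fall short?**
Although GPX4 uses glutathione, these knockouts die largely by apoptosis, which that protection misses.

**What should the medium contain?**
Supply fresh 3 mM plain reduced glutathione plus 100 µM β-mercaptoethanol from sorting onward. Do not assume that glutathione ethyl ester refills the intracellular pool.

**How should you judge the rescue?**
Count colonies, because glutathione alone sustains about four days of growth but almost no cloning. Results across laboratories are mixed, so compare any alternative with the combination in your line at days 10 and 17.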